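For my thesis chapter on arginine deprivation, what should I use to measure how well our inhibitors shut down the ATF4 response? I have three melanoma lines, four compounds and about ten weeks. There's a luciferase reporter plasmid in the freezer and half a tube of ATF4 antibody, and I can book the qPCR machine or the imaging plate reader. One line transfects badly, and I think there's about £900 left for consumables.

Use qPCR of endogenous ATF4 targets. It works equally well in all three lines without transfection. Measure ASNS, CHAC1 and TRIB3 against two reference genes that you have checked stay stable during starvation.

Spend the first two weeks validating primers and running a 2, 4, 8 and 24 hour time course. Use arginine-free medium with 10% dialysed serum, and the same medium with arginine restored as your control. If you buy SILAC medium, add back lysine and anything else missing.

Next, find each compound's working concentration in one line, probably at six to eight hours. Then test all three lines with fed, starved and four starved plus inhibitor conditions, matching DMSO throughout. Three biological repeats gives 54 samples and about 540 duplicate-inclusive wells. With TRIzol-type extraction and 10 µl SYBR reactions, that should just fit your budget, but price the medium, serum and reverse transcriptase first. Report percentage inhibition of the starvation-induced rise for each gene.

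Save the antibody for one confirmatory blot per line, freezing lysates as you go. The reporter is the cheaper way to do the dose finding if one line transfects well, and nuclear counts on the imager will show whether your doses are simply toxic. Under cysteine/methionine starvation, an inhibitor can return an ATF4 5′UTR reporter to baseline while ATF4 protein only partly falls. That may not hold for arginine, but confirm your doses by qPCR and base claims about ATF4 protein on the blots.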